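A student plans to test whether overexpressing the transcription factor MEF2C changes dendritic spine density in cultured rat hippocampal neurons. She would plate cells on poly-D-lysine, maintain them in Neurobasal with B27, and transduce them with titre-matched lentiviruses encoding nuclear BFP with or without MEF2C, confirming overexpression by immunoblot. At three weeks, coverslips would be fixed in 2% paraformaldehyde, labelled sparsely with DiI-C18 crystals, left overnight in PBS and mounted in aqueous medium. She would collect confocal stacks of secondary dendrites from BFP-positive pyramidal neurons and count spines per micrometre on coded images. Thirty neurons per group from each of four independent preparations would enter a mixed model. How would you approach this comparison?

DiI reports the outline of whichever membrane it enters, so the first question is whether spines could be hidden or mimicked differently in the two groups. Strong fixation can impair dye spread, while detergents and some mounting media extract or redistribute it. Her mild fixation, overnight diffusion and aqueous mounting suit the dye, and native BFP fluorescence means she has no need to permeabilize. Crossing axons can resemble spines, but sparse labelling and confocal stacks should let her distinguish them.

Could the construct itself change what is visible? With a cytoplasmic fluorescent fill, lower reporter expression from the larger MEF2C vector might hide thin spines and imitate spine loss. Here the outline comes from DiI, independently of expression, and BFP is both confined to the nucleus and spectrally well separated. If MEF2C did nothing, spines should be equally detectable in both groups.

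Viral burden is reasonably covered by the titre-matched control. The immunoblot confirms overexpression only across the culture, but selecting BFP-positive neurons ties each measurement to a transduced cell. MEF2C activity also depends on neuronal signalling, so extra protein might have little effect, and widespread transduction could act partly through the network. Neither undermines her question, which is whether overexpression changes density. Three weeks is a suitable age for counting spines, and restricting the analysis to secondary dendrites of pyramidal neurons limits variation from cell type and branch order.

I would go ahead as planned. I am fairly confident that nothing in these materials or steps is likely to create a false difference or conceal a substantial one. The mixed model suits neurons grouped within four preparations, and she can read the result as the effect of MEF2C overexpression on spine density under these culture conditions.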